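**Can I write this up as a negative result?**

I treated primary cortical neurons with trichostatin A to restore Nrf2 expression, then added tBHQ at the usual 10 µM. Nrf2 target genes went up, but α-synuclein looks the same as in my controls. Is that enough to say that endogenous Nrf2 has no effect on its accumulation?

**Best answer:** Change the activator before deciding. At that concentration tBHQ stresses neurons, which might offset Nrf2's benefit, though this explanation remains unproven.

Run 8-hour dose series of tBHQ and nanomolar CDDO-TFEA. Find doses that induce Srxn1 equally in astrocytes, where Nrf2 is available, then compare the stress gene Jun in pure neurons. Keep an active dose with no Jun rise and normal survival at 24–48 hours. CDDO-TFEA at 250 nM typically qualifies, and it does lower α-synuclein after trichostatin A. Repeat your experiment with it, including Nrf2-knockout controls.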